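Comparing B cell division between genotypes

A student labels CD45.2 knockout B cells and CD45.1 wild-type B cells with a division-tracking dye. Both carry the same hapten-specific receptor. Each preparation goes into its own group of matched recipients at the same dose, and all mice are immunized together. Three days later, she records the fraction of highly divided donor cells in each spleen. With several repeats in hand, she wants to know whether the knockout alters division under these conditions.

Cells that share a host can compete for limited T cell help, so a knockout may change how much its wild-type neighbors divide. Co-transfers therefore need parallel wild-type:wild-type mixes to reveal which population moved.

Here, each genotype had its own recipients. The wild-type cells never encountered knockout cells, so they are a valid baseline and the ordinary comparison is correct. Subtract the mean wild-type fraction from the mean knockout fraction, and report the difference with a confidence interval, treating mice as replicates and experiments as blocks.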